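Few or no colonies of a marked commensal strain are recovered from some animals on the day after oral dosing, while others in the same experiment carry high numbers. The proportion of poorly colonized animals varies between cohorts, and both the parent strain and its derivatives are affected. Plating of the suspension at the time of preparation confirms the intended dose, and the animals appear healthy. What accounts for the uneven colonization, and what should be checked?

The likeliest explanation is that the animals differ in colonization resistance, because their resident microbiota differ or any antibiotic pretreatment worked unevenly. With parent and derivatives both affected, the genetic changes are unlikely to be responsible. The quickest check is to arrange the existing counts by cage, dosing order and operator.

Failures that cluster by cage or shipment point to the microbiota. Plate feces before dosing to look for resident competitors, using MacConkey agar for an enteric strain. Source animals from one vendor barrier, acclimate them for one to two weeks and spread groups across cages. Antibiotic intake from drinking water varies, so a measured dose is more dependable. For mice receiving a resistant strain, 20 mg of streptomycin by gavage 24 hours beforehand is usual.

Failures late in the dosing order suggest that the suspension is dying or settling, since plating at preparation does not establish what the last animal received. Plate the leftovers, mix before each dose and use the suspension within about 30 minutes. Anaerobes need reduced buffer and separate sealed aliquots.

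Scattered failures suggest variable stomach survival, while failures following one operator suggest delivery. Dose at a fixed time after the same short fast, typically three to four hours for mice, with cultures at a consistent growth phase. Give 100 to 200 microliters and record any reflux. Bicarbonate buffer helps if the strain is acid sensitive.

In the next cohort, plate fresh, weighed pellets at about 4 to 6, 24 and 48 hours, including undiluted homogenate. High early counts followed by loss indicate failure to establish, whereas low counts throughout suggest poor delivery or killing in transit. Spiking a negative homogenate with the strain will confirm that the selective plates recover it.

If the variation persists, dose on three consecutive days, or give differently marked parent and derivative together so that each animal is its own control. Set exclusion criteria beforehand and report how many animals failed to colonize.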